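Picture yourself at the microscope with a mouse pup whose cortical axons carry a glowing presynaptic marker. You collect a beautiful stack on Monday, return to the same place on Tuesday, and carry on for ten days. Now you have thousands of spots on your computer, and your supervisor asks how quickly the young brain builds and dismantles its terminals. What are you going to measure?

You may want to look for Monday's spots in Tuesday's image. But suppose one slid along its axon. You have just recorded a loss and a gain when neither happened. These young puncta move, split and merge in minutes. Could you trust only the large ones? They move too. And since travel diminishes as the pup grows, your overestimate is probably greatest early on, giving you a lovely curve that looks like maturation.

So ask the daily images how many spots there are. Shuffling them within a volume leaves that number alone. Keep the region and detection settings constant, reject sessions where visibility changes, and divide count by volume. Subtract the earlier density from the later, divide by the earlier, and multiply by a hundred. Call that net percentage change, because equal gains and losses cancel.

To follow a particular spot, film it, taking a stack every thirty seconds for up to half an hour. We don't yet know how large the daily error is, so check in those films how far your own puncta wander.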